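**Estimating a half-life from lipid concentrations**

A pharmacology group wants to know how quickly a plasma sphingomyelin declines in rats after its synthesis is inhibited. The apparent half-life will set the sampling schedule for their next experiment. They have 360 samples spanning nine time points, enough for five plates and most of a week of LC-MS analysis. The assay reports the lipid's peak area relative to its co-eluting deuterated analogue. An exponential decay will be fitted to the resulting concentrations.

Most analysts would first calibrate once, inject the samples in collection order and fit the decay. However, the area ratio for a fixed concentration can change over several days, even with an exact labelled analogue. Sphingolipids are particularly prone to this. Each result is multiplied by roughly the current slope divided by the slope used, so a falling slope shortens the apparent half-life and a rising one lengthens it. An excellent r² gives no warning, and merging several curves preserves the trend.

The essential remedy is to give each sample a calibration from its own part of the run.

1. Schedule at least one full standard series per plate at even intervals, preferably with another at the end. Randomise time points across the sequence.
2. Spread about six pooled quality controls (QCs) through each plate.
3. Fit every series separately as R = a + bC, with weights 1/C, where R is area ratio and C is concentration. Discovery work requires r² above 0.99 and at least six standards within 25% of nominal. Regulated work needs tighter limits.
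4. Convert each sample and QC with the acceptable curve nearest in injection time on that instrument. Use C = (R − a)/b for standards in analyte-free matrix. For standards added to plasma, the intercept includes endogenous lipid, so use C = R/b, provided blanks are negligible.
5. Plot slopes and QC concentrations against injection time, and compare the QC coefficient of variation under single-curve and nearest-curve calibration. Require a corrected value within 25%, without trends or steps. Pool curves only if slopes and QCs are stable.
6. Fit the decay to the verified concentrations, and calculate the half-life as ln(2)/k, where k is the fitted rate constant.

Evidence on the size of the benefit is limited, and this approach has not been shown to beat QC-based smoothing such as LOESS. Step 5 reveals what it achieves in a particular run.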